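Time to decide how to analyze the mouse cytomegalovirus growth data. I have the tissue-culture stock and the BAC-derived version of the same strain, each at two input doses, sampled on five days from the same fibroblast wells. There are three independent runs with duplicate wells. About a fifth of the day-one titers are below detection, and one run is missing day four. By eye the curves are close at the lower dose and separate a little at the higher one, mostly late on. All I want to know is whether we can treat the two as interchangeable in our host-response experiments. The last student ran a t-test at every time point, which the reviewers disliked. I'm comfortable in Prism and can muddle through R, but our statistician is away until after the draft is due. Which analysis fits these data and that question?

Use a mixed-effects model on log10 titers and judge equivalence from confidence intervals, because a nonsignificant difference doesn't show interchangeability. First choose the largest difference you could tolerate biologically, perhaps 0.5 log10.

In R, with day and dose as factors, fit lmer(logtiter ~ virus * dose * day + (1|run) + (1|run:virus:dose) + (1|well)), giving each well a unique ID. This handles repeated sampling, duplicates and the missing day without imputation. Use emmeans to get the virus difference and its 90% interval at each dose and day. Claim equivalence only if all intervals fall within your margin, which needs no multiplicity correction.

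Plot day one with the detection limit marked, but leave it out of the main model and say why. Check that including it, with undetected values set to the limit and then half the limit, doesn't change your conclusion.

If R becomes a struggle, average the duplicate log titers, calculate the mean across the post-day-one days shared by all runs, and get paired 90% intervals for each dose in Prism. This can hide late separation, so report the final day too.

With three runs, the result may be inconclusive. If only the lower dose passes, limit your claim to that dose. Either way, compare one key host-response readout directly before swapping stocks, since matching growth doesn't guarantee matching responses.

The small gap at the higher dose may be noise. If it holds up and the tissue-culture stock is the one lagging, one possibility is defective particles, which interfere more as coinfection rises. You could check by repeating both doses with an independent stock grown at low MOI.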